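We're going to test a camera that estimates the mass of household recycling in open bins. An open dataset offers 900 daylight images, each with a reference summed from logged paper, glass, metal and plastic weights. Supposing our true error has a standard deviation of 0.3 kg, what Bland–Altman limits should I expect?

Your reference is a sum of logged entries, so it inherits any blunder among them. Agreement limits are built from squared deviations, which lets one huge blunder outweigh hundreds of good records.

With sound labels, expect about ±0.6 kg around the bias. But a single glass entry that is 60 kg too high would stretch that to roughly ±4 kg, and the camera would take the blame.

Only an audit will show whether this dataset has anything of the kind. Before viewing predictions, look for totals that no bin could hold, material weights far outside their usual range, and parts that don't add up. Check those images. Repair only what independent evidence supports, recompute the totals, and exclude irreparable records, while keeping bins that really are heavy. Then calculate the mean difference ± 1.96 standard deviations against both the published and the repaired labels, and report both, saying how many records you changed or dropped.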